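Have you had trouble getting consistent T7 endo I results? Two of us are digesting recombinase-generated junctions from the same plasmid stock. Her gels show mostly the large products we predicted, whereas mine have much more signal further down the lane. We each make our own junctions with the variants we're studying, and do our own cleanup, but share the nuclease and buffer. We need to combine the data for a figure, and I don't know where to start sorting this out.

My best bet is that your samples are overdigested. T7 endo I resolves a junction into nicked duplexes, then cuts opposite those nicks to release the individual arms. If your variant or cleanup yields less junction, the same dose can push your digest further.

First run both preps without nuclease, one aliquot kept on ice and one incubated in buffer. Alongside, digest equal amounts, say 200 ng measured by dye fluorescence, with 1 unit for 2, 5, 15 and 30 minutes at 37 °C. Stop with 25 mM EDTA and 0.5% SDS.

- If large products appear and then give way to small ones, it's overdigestion. Use less enzyme or stop earlier.
- If small material appears without nuclease, your prep already contains cleavage products or is degrading. Use SDS and proteinase K before cleanup, and avoid heated elution.
- If small bands need nuclease but dominate from the start, your variant may leave nicked junctions. Check undigested material on a denaturing gel.

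If these are hyperactive TelA variants, their inverted repeat junctions can give mainly single arms even in mild digests. With an asymmetric centre, the same plasmid can give either pattern, for unknown reasons. Check whether your bands match the distances from the site to the DNA ends.

If the difference persists, split one reaction from each variant and both clean up and digest a half. A pattern that follows the person is handling, while one that follows the variant may be a real result.

For the figure, rerun all variants side by side with one protocol rather than pooling the existing gels.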